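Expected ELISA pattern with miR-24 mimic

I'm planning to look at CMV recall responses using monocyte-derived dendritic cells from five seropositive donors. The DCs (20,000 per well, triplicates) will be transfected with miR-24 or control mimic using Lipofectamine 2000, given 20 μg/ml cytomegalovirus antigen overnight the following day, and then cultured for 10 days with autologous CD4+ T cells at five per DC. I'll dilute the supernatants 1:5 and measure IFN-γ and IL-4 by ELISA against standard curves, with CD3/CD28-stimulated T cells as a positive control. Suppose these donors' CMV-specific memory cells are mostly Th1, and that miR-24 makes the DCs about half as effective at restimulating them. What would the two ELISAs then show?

Restimulated Th1 memory cells secrete abundant IFN-γ and little IL-4. The DCs share the supernatant, but their response to lipofection or antigen is mainly cytokines such as IL-6, TNF and type I interferon. They make negligible IFN-γ or IL-4 beside five times as many T cells, and both groups receive the same handling, so the readout reflects T cells. Weaker restimulation should shrink that response without converting committed Th1 cells to Th2.

IFN-γ should therefore be high with control mimic and lower with miR-24, very roughly half within each donor, though absolute levels will vary. IL-4 should be low in both groups, probably near or below detection at 1:5.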